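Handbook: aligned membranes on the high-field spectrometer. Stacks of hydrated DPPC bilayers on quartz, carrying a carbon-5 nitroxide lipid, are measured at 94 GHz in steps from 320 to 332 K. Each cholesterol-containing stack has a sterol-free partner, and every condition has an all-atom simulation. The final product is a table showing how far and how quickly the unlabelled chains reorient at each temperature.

1. Give probe and host their own columns, because neither alignment nor higher field makes them move alike. In fluid DPPC simulations, cholesterol tends to double the probe's correlation time, whereas the host becomes much more ordered on a similar timescale.
2. Track the unit normal u to the probe's two N–C bonds, and to the host's two C–H bonds at that sn-2 carbon, so that the axes correspond.
3. Average [3(u(0)·u(t))² − 1]/2 over molecules and starting times. Extend the run until this levels off, or order and slow decay will be confused.
4. Fit S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)], then enter order S and time wτ1 + (1 − w)τ2.
5. Above all, never fill the time column from S. A narrower cone with unchanged diffusion predicts faster relaxation, but slower diffusion can cancel that.
6. Repeat for every fluid condition, since no single factor converts probe times into host times.
7. Add simulated probes until predicted spectra converge, then compare them with experiment to test probe motion.
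8. Check host times against NMR relaxation, because laboratories disagree and the pattern may not hold for your stacks.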